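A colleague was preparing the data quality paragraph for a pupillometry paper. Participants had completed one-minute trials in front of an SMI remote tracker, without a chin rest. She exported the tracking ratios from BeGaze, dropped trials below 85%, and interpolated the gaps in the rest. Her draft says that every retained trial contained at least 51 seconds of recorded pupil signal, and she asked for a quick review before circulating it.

The 51-second claim does not follow from the cutoff. SMI takes nothing off the ratio for time labeled as blinking, and its detector seems to accept blinks of any duration. A long loss of signal can therefore leave the score almost untouched. Even a trial rated 98% can be missing over a third of one eye's data.

She should return to the uninterpolated export for the eye she analyzed and count the samples that have a positive diameter and no blink label. Dividing by the sampling rate gives measured seconds, and dividing those by 60 gives coverage. She should then find each trial's longest blink and, as a starting rule, reject the trial if it exceeds five seconds. Coverage still needs checking, because short gaps add up. Baselines need their own stricter screen.

The paragraph should give the median and minimum seconds in retained trials, before and after cleaning, with exclusions under each rule. The typical size of this error is not established, but plotting coverage against the ratio will show her own.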